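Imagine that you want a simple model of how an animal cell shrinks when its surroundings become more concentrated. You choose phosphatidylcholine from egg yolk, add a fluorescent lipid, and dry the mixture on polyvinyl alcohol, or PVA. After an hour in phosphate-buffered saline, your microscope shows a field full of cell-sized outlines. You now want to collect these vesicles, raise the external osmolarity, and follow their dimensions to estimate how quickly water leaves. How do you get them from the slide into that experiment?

Ask first how much salt they grew in. In dilute buffer, vesicles resemble loose balloons, and a tap sets them free. In saline, picture bubble wrap, with domes side by side, all fixed to a backing. Tap that, and they come off in packed groups. A vesicle squeezed by its neighbors has a distorted shape and less exposed surface, so it will mislead you about water flow. Ultrasound will not rescue you, because it leaves smaller vesicles with tubes inside and debris outside.

So remember two things. Give the vesicles room by using little lipid, and lift them with a gentle current.

At the bench, you begin by plasma cleaning glass and spin coating it with 5% PVA, of molecular weight around 145,000. Thirty minutes at 50°C dries it. Then lay down an even 1.3 micrograms of lipid per square centimeter. For five square centimeters and a 1 mg/ml stock, you need just 6.5 microliters. Allow at least two hours in vacuum, followed by about an hour under one milliliter of saline. Look at the film, and then a few micrometers higher, to see whether the domes are jostling each other.

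Now, with no tapping, bring your pipette close to the surface and gently move 200 microliters back and forth. Take a cut tip and deliver the suspension to a chamber treated beforehand with 3 mg/ml beta-casein for five minutes, since bare glass bursts vesicles.

That chamber is where you judge success. You want solitary, flawless rings, some 10 to 100 micrometers across. Touching rings tell you to reduce the lipid and avoid knocks. Small or tube-filled ones tell you to be gentler.

Finally, the evidence here is qualitative and comes from DOPC, whereas egg lipid is a mixture. Check it yourself by tapping one chamber, pipetting its twin, and tallying the single, clustered and damaged vesicles from each.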